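Human embryonic stem (ES) cells seeded sparsely on untreated polystyrene attach and self-renew mostly as separate cells when kept in fibroblast-conditioned medium with the ROCK inhibitor Y-27632. Treating the inhibitor as merely a survival additive, and the dish as nonadhesive, therefore misleads you into expecting floating aggregates. The scattered cells keep Oct3/4 and Nanog expression and can form all three germ layers.

Cell-cell junctions in colonies depend on Rho, ROCK and myosin II, so inhibiting ROCK loosens them. This probably helps keep cells separate on plastic, although they may instead simply survive singly and crawl apart. Why they attach is unknown.

For dispersed growth, proceed as follows.

1. Seed about 10,000 dissociated cells/cm² on untreated plastic in fibroblast-conditioned medium.
2. Keep 10 µM Y-27632 present throughout. In practical experience, most cells fail to attach without it. Expect slightly slower growth than on Matrigel.
3. Passage with trypsin-EDTA every 3–4 days, because small clusters form as density rises.

For defined conditions, use poly-D-lysine-coated plates and mTeSR medium with the same density and dose, accepting more clustering and somewhat slower growth. In practical experience, cells in mTeSR fail to attach to untreated plastic even with inhibitor.

Dispersal on untreated plastic is established for the H1 line, with similar practical experience in H9 and BGN1. Do not assume either attachment or suspension with induced pluripotent cells, ultra-low-attachment coatings, agitation, dense seeding or brief inhibitor exposure. Growth continues for months, but chromosomal stability is not established, so monitor karyotype.

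For another line or medium, seed untreated and Matrigel-coated wells, both with inhibitor. Count attached cells on days 1 and 3, then score separation and Oct3/4. This shows whether dispersal occurs, but not why. If cells on plastic multiply, stay mostly separate and keep Oct3/4, proceed, confirming pluripotency before long-term use. If few attach, try conditioned medium or poly-D-lysine. If they cluster, try lower density. If they stall or differentiate, keep using Matrigel. If cells also grow poorly on Matrigel, troubleshoot and repeat.

The usual expectations hold on Matrigel at 10 µM, where established colonies persist, although 20 µM loosens them. For floating embryoid bodies, use untreated dishes with unconditioned medium, no inhibitor and about ten million cells per 10 cm dish. For attached, separate cells, seed those dishes sparsely with conditioned medium and continuous 10 µM Y-27632.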